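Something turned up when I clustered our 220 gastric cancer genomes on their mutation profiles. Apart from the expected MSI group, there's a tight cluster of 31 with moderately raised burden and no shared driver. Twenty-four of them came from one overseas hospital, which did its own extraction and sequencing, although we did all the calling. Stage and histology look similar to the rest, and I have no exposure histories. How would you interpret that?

I'd treat it as a site artefact until shown otherwise. Shared calling doesn't remove differences in fixation, extraction or sequencing, though a regional exposure or ancestry effect is possible.

Start with the cluster's 96-channel spectrum and the allele fractions of its excess mutations.

- Sample or sequencing damage is likeliest. Low-fraction C>T suggests formalin, C>A with orientation bias suggests oxidation, and recurrent sites suggest platform errors. Apply orientation filtering and a panel of that hospital's normals, then recluster.
- Germline leakage would give allele fractions near 50% and overlap with population databases. Check normal coverage and pairing, and filter with ancestry-appropriate frequencies.
- A real process should produce well-supported, often clonal mutations that are absent from the normals. Compare against COSMIC signatures, especially SBS17, which is common in gastric cancer, and look for transcriptional or replication strand asymmetry. It needn't have a shared driver.

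The other seven cases are particularly informative, so check whether they share a batch, preservation method or ancestry with the 24. Also see whether that hospital has tumours outside the cluster, and ask for its protocols and any prior treatment records.

The deciding test is to re-extract and sequence about five tumours and their normals at your site, from frozen tissue if possible. If the same mutations reappear, pursue the biology and exposure histories. Without tissue, report it as a site-associated cluster of unresolved origin.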